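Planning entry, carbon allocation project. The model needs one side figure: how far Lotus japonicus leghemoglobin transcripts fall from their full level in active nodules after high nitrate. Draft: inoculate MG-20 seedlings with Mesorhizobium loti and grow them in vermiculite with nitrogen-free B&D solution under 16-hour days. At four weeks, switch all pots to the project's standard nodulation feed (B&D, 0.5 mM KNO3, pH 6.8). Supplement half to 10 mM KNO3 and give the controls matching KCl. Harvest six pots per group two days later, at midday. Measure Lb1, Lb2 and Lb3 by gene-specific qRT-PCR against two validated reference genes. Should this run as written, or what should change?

A fold decrease depends as much on its starting level as on its final one, so begin with what the control plants experience. After four weeks without supplied nitrogen, they suddenly receive 0.5 mM nitrate. That sounds small beside 10 mM, but high-affinity nitrate uptake is half-saturated at tens of micromolar, and nitrate-responsive genes can react within an hour to a few hundred. A twentyfold smaller dose need not give a twentyfold smaller signal.

Could the plants simply use it up? A pot holding 200 ml of feed contains 100 µmol of nitrate, or 1.4 mg of nitrogen. That is comparable to all the nitrogen in a young Lotus plant, so exposure could well last both days. Nodules certainly form and work at 0.5 mM, which is why it is a standard feed. However, this does not tell us that leghemoglobin transcripts stay at their full level just after a first encounter with nitrate, since messenger RNA can fall well before a nodule loses its pink colour. If the controls slipped to 70% and the treated plants to 10%, you would report a tenfold fall as sevenfold, with nothing in the data to warn you.

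The remaining choices hold up. Matching KCl balances potassium and osmotic strength, and about 10 mM chloride is mild over two days. A shared midday harvest controls for age and daily rhythms. Gene-specific primers separate the three similar transcripts, two validated references support normalization, and six pots should resolve a severalfold change.

Keep all pots on nitrogen-free B&D at pH 6.8, giving half 10 mM KNO3 and the controls 10 mM KCl at four weeks. Leave everything else unchanged. Partial repression by 0.5 mM nitrate is only a plausible risk, but avoiding it costs nothing and gives you the full baseline the model needs.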